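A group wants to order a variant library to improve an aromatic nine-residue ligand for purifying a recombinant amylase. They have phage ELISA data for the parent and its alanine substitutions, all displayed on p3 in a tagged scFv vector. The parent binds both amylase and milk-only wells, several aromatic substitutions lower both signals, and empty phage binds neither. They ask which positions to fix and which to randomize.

Each reading belongs to a peptide and its linker together. A long tagged linker paired with an aromatic peptide can produce background that the peptide would not show on a short spacer.

Write target-well signal, roughly, as T + P + L, where T is target recognition, P is intrinsic stickiness and L is binding caused by the pairing. Milk wells report approximately P + L. Empty phage lacks both terms and cannot apportion them. A substitution may change all three, so randomizing residues to reduce background could sacrifice useful contacts to cure a problem absent from the purification resin.

To expose L, change the linker with the parent unchanged. Replace the tags and amber codon with three alanines. Compare both formats and both empty vectors in virion-matched dilution series on amylase and milk.

If background falls and recognition remains, repeat the substitutions in the short vector and build the library there. Fix essential positions, randomize tolerant ones, and hold the first residue constant to limit cleavage bias. If background stays, investigate plastic or milk binding first. The effect has little evidence across peptides, so check before ordering.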